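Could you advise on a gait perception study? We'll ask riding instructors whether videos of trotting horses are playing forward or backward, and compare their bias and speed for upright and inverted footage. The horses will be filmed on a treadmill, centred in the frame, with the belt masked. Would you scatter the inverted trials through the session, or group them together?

Travel across the screen is the giveaway most people would fear, and your treadmill removes it.

Look, though, at what your question shares with your manipulation: both oppose the usual to the unusual. When an eye-catching, unusual feature turns up without warning, people probably count it towards their answer, and may need time to reorient. Upright horses could thus gain "forward" votes while inverted ones get slower replies, and you might attribute both to an instructor's trained eye.

I'd group them. In judgements of talking faces, scattering orientations can itself shift criterion and reaction time, while with blocks only the sensitivity difference clearly remains. I can only suspect the same of horses. Use one block per orientation, with matched clips and a rest between, and start half the instructors on each. Keep playback direction random and evenly split. To learn whether horses share the problem, allocate instructors at random to equally long scattered and grouped sessions, and test whether inversion's effects differ between them.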